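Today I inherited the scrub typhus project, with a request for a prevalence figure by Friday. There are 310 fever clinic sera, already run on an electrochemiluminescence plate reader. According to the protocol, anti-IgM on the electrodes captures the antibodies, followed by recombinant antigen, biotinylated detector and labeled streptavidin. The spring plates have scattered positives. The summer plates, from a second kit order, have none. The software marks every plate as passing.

What does passing actually tell me? If the positive and cutoff controls are biotinylated IgM, they need only capture antibody and streptavidin to emit light. Patients also need working antigen and detector. The second order could have lost either without troubling the software, so I cannot call this seasonal or pool the results.

Above all, I need independently confirmed scrub typhus IgM serum reading positive in the same run as any negative I accept. I want a steady, weak one, because a strong one might survive partial failure. The summer plates have nothing like that, so I am marking them unverified.

I don't know that this kit uses surrogates. I'll run its controls with and without antigen and detector, and persistent light will tell me it does. Then I'll compare both orders on 8 to 10 known sera, including negative, weak and strong ones. If the second fails, I'll swap single reagents to locate the fault and contact the supplier.

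The figure will have to wait until the summer samples are retested beside my known positive and negative.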